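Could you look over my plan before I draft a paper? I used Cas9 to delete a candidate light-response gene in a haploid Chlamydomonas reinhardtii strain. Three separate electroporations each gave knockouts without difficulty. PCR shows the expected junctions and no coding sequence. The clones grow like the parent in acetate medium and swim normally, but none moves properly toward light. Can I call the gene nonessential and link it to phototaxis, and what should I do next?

Knockout clones are survivors, so independent ones can share any change that editing causes or survival requires. In heterozygous diploids, that change can be loss of heterozygosity across most of a chromosome, which is why their nulls need genome-wide comparison with the parent and control edits. Your alga is haploid and has no second haplotype to lose, so the standard plan is appropriate.

First, document how many clones you screened and recovered, and present the PCRs alongside the parental control. Next, measure growth, swimming and phototaxis in one clone from each electroporation, using replicate cultures matched for density and time in the light cycle. Then reintroduce the gene, confirm its expression and test for restored phototaxis, with marker-only transformants for comparison.

A haploid can still acquire suppressors or extra chromosomes, so investigate any clone that behaves differently or changes with passage. Nothing you describe suggests this.

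You can call the gene nonessential under your culture conditions. The matching defects support a role in phototaxis, and rescue would make that assignment firm.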